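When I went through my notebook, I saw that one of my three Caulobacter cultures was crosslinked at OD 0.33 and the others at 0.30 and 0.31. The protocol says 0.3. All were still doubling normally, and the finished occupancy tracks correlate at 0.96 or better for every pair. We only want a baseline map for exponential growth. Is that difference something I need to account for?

No, you don't need to account for it. Keep all three cultures and treat them as equivalent biological replicates.

An OD of 0.33 is 10% above target, or about 0.14 of a doubling. That is roughly 12 minutes at a typical 90 minute doubling time in PYE, and comfortably within exponential growth. In an unsynchronised culture growing steadily, the mix of swarmer, stalked and predivisional cells should be essentially unchanged over that interval. Pairwise correlations of 0.96 or better also support your having sampled the same state.

For the baseline map, normalise each replicate as usual and combine them with equal weight. There is no need for an OD correction or covariate, since library normalisation already handles differences in the amount of material. Keep the individual tracks so you can show how consistently each feature appears.

In the methods, you can simply write, "Three independent cultures were crosslinked during exponential growth at an OD of 0.30 to 0.33," and report the correlations alongside it.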